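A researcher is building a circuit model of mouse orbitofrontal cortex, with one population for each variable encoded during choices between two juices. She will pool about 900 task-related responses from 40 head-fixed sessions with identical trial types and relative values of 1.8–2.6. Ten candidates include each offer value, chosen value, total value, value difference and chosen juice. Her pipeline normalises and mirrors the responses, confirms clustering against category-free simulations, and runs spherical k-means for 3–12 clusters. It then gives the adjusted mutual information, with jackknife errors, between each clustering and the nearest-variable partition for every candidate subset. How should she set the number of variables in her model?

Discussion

The tempting solution is to take the subset with the highest adjusted mutual information and count its members. Whether that works depends on the input data and on what the score rewards.

Start with pooling. Identical trial types put all responses in the same space, and relative values of 1.8–2.6 should smear the value-dependent directions only moderately. Mirroring is also legitimate, since neurons can encode a variable with either sign. It does give each variable two poles, so the cluster count is not the variable count, and twelve clusters can resolve at most six signed pairs.

Next consider the category-free simulations. Beating them establishes that the responses are clumped, but says nothing about how many clumps exist. Likewise, the jackknife shows how stable a score is, and would put tight errors around a consistently biased answer.

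The remaining issue is the score itself. Adjusted mutual information measures agreement between two partitions, corrected for chance, without measuring how close responses lie to their assigned variables. Chosen value and total value are strongly correlated, as are value difference and chosen juice. If two real populations are neighbours, a coarse clustering merges them and a small subset merges them too, so the partitions can agree almost perfectly. The correct, finer description must draw a boundary through noisy, overlapping groups and can score lower. The peak therefore risks undercounting, which would delete real populations from her circuit.

She should set the number by model recovery. She generates synthetic sets of 900 responses from plausible subsets of each size, using her sessions' relative values and measured noise, and runs the unchanged pipeline. She then adopts the smallest subset whose simulations reproduce the observed pattern of scores across all cluster and variable counts, including the best achievable agreement at finer resolutions. If larger subsets produce an indistinguishable pattern, her number is a lower bound. I am confident that the peak alone cannot justify a count, though it may turn out to coincide.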